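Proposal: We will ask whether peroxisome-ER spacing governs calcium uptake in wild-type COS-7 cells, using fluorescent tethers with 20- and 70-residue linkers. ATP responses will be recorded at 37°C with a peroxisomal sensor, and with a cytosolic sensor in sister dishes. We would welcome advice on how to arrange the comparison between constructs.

Review: Most readers will worry about altered calcium release throughout the cell, but your cytosolic recordings will reveal that. Less obviously, your intervention duplicates something already present, and a partly treated baseline compresses effects. Proteins engineered for chemical locking can similarly act locked beforehand, probably because their cysteines bond spontaneously.

Here ACBD5 already fastens the organelles together, so unequal tethers might appear equally capable. In HeLa cells, two constructs can both enhance uptake yet differ in rescuing ACBD5 depletion. Whether COS-7 cells behave this way needs testing.

Run each tether and a non-bridging control with ACBD5 intact and depleted, verify the knockdown, and test the interaction. Don't rely on equal expression to isolate spacing, since a linker may change both targeting and peroxisome location. Compare cells with similar tether signal on peroxisomes, and with peroxisomes similarly far from the nucleus.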